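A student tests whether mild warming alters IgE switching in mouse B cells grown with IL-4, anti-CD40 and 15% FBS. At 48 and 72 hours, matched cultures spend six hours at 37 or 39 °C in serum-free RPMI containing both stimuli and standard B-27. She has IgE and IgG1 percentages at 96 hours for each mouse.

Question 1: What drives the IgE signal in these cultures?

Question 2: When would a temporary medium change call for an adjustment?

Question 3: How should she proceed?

Answer 1: IgE-positive cells arise when IL-4 and CD40 signals trigger switching, helped by glucocorticoids that ordinarily come from serum.

Answer 2: An adjustment is needed when the temporary medium lacks those hormones. Two six-hour absences reduce IgE with little effect on IgG1, and supplying roughly 100 ng/mL corticosterone during them prevents the drop.

Answer 3: Her B-27 already contains corticosterone and sustains IgE switching through such intervals, so she needs no extra steroid. She should make the ordinary paired comparison of 39 with 37 °C, treating each mouse as one replicate.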